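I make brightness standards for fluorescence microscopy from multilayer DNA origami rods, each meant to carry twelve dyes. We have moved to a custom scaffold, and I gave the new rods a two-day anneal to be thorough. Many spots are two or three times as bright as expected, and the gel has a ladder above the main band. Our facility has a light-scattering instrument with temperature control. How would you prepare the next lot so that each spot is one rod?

Those bright spots are probably rods that finished folding early and then associated during the remaining warm incubation. Put about 20 µL of folding mixture in your instrument, denature at 67 °C, and follow static intensity for half an hour at each successively lower degree. Large rises mark folding, possibly above 60 °C. After 15 minutes of denaturation, anneal future lots only at those temperatures, holding 10–30 minutes where the signal settles and an hour where it keeps rising. Cool to 4 °C immediately. Because clumps also scatter, recheck the gel and spot brightness.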